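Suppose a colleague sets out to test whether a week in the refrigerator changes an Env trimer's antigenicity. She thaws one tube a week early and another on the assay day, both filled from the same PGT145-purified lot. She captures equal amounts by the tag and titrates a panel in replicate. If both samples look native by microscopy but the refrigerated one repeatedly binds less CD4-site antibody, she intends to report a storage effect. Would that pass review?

Yes, her reading would be sound. A binding difference between two native-looking Env samples does call for a look at how they were purified. Different antibody columns can recover different parts of a mixed trimer population, and binding can shift far from the column antibody's epitope. That matters when the samples being compared come from different columns.

Her tubes were filled from one lot. Whatever PGT145 selected was present equally in both before storage began, so column choice can't account for a gap between them. Purifying more material on a second resin would add nothing to this question.

Her ordinary controls are the appropriate ones. She should run the samples on the same plate, verify equal capture and compare full titration curves against the scatter between replicates. The images don't contradict the ELISA, since overall shape can be retained while binding at one site changes.

If the difference holds up, she should report that a week of refrigeration reduced that antibody's binding to this lot.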